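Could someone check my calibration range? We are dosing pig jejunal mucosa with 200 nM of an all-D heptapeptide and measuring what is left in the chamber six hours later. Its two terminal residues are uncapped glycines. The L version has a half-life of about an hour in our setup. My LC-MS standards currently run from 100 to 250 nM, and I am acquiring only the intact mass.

Go down to about 2 nM. Your range assumes little digestion, but glycine cannot be made D, and exposed glycine ends remain vulnerable whatever the neighboring configuration. A sensible first guess is twice the L half-life, so two hours. That leaves 200 × 2^(−6/2), or 25 nM, well under your lowest standard. Acquire both singly trimmed products and the doubly trimmed one too, as the L version's main fragment may no longer lead. Findings elsewhere are mixed, so verify the rate with several early samples.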